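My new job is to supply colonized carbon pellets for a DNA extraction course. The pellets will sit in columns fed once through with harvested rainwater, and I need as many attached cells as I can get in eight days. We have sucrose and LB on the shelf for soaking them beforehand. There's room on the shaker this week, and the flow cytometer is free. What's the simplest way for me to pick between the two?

Ordinarily I'd screen in flasks, but mineral shortage there can handicap sucrose and select the wrong soak for flowing water. In groundwater columns, sucrose-loaded carbon reaches a short-lived peak around day eight, roughly five times LB's biofilm, although LB wins in flasks. I can't assume rainwater will do the same. I'll run replicate columns at my working flow with unloaded pellets, LB, sucrose, and sucrose plus trace nitrogen and phosphorus, counting attached and effluent cells on days four and eight. I'll take sucrose if it wins, with nutrients if it needs them, and LB otherwise.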